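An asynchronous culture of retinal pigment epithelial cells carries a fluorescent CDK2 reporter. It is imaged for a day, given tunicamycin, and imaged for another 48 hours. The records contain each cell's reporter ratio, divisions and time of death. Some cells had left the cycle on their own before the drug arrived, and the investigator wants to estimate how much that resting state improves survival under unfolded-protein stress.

Use the full CDK2 traces to estimate survival in three classes: quiescent at dosing, quiescent only afterward, and active throughout. The need follows from what happens to the initially cycling cells.

Let their lineages enter quiescence under stress with probability f. Write Q, C and P for survival in the three classes, respectively. A label assigned at dosing merges the last two, giving survival fC + (1 − f)P. The measured advantage is therefore

D = Q − fC − (1 − f)P.

If late entrants fare as well as early ones, C = Q, and

D = (1 − f)(Q − P).

Were three quarters to switch, a 40-point advantage would look like 10. Since f ranges from a minority to nearly all, depending on the stress, a small D cannot exclude protection. Count f at each dose and draw a survival curve per class.

Cells that die early never get to switch, which lowers P unfairly. Check by classifying survivors at a fixed time after most switching and counting only later deaths.

Finally, compare wild-type and p21-null cells, which lack spontaneous quiescence, in drug and vehicle. A stress-specific survival deficit supports causation without proving it.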